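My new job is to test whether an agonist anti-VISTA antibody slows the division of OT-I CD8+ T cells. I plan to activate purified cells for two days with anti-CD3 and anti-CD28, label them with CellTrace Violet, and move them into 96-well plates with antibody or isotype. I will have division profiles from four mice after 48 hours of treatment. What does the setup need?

My habit would be to seed at 0.5 × 10⁶/mL to leave room for growth, but that would remove the target. Although activation raises VISTA, mouse CD8+ cells lose it from their surface within a day of dilution below about 3 × 10⁶/mL in these plates. Dense cultures keep it for three days at least.

So I'll maintain 3 × 10⁶ live cells/mL before and during treatment, matched across groups. I'll start with 200 µL, or 6 × 10⁵ cells per well, though the best volume is unsettled.

I'll watch viability and medium color, and feed by partial exchange when needed. Dye labeling involves washes, so I'll save old medium beforehand and return some when reseeding.

Is this sure to work? No. Dense cultures are known to retain VISTA, but the reason is unresolved. If it involves conditioned or oxygen-depleted medium, my washes could lower expression even at the right cell count. Returning old medium is a sensible precaution without being a proven fix. I'll restain the day after each wash or feed.

Just before adding antibody, I'll confirm surface VISTA by flow with a viability dye and isotype control. If it's absent, I'll stop and examine the stain, the activation and any earlier splits. I'll also keep untreated wells to stain at 48 hours before believing that the antibody did nothing.

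If dilution proves unavoidable, it should come last and the assay should be short, but no safe interval is established, and my readout needs two days. Before adopting fewer cells or another vessel, I'd divide a positive batch between that condition and dense 96-well culture in its own medium, comparing intensity above background at 24 and 48 hours. Matching a clearly positive reference would let me switch, dimmer cells would mean staying dense, and a fading reference would send me back to troubleshooting. That would reveal loss without explaining it.

For this run, I'm seeding at 3 × 10⁶/mL.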